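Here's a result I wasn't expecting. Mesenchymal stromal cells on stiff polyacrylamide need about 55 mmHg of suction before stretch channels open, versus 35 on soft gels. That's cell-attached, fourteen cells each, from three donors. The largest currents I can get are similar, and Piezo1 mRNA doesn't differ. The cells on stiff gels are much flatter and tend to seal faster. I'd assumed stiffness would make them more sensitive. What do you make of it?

My first reading is that less of your suction reaches the channels as membrane tension on stiff gels. Flat, well-spread cells usually have a more developed actin cytoskeleton, which can carry load and shield the bilayer. Similar maximal currents and mRNA fit with the same channels in a different mechanical setting. Your assumption could still hold in intact cells, where stronger traction on stiff gels may drive more spontaneous opening.

The main alternative is patch geometry, and the faster sealing hints that the patches do form differently. Tension scales with pressure times radius of curvature, so a radius about a third smaller would explain your whole shift.

I'd first check that the difference appears within each donor, since those are your biological replicates, and that it survives fitting half-activation pressures. Plot it against pipette resistance and sealing time too, if you logged them.

Then compare both gels using matched pipettes, with vehicle or about 1 µM latrunculin A for 10 to 15 minutes, recording before the cells round up. Convergence would implicate actin, though imaging the patch dome is what separates shielding from geometry. If the gap persists in both tests, consider lipid composition or a different channel, starting with Piezo1 knockdown. Include a few seconds at +5 mmHg before each step, because resting seal tension can inactivate Piezo1 and distort its apparent sensitivity.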